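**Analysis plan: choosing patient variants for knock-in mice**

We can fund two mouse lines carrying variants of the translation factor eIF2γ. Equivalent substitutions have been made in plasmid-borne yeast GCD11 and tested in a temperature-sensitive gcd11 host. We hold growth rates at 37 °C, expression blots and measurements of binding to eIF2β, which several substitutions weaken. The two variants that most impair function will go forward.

Selection will wait for growth rates obtained without resident Gcd11. If that protein survives heating and occupies eIF2β, adequately functioning weak binders could top our ranking despite normal expression. We will repress the chromosomal gene with a doxycycline-controlled promoter, confirm depletion with a blot distinguishing the products, and rank the same constructs at 37 °C. Apparently harmless variants will be included, since any self-assembly with resident protein could mask damage. Findings elsewhere are inconsistent, so we will check each variant across both hosts and order mice from the depleted ranking.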